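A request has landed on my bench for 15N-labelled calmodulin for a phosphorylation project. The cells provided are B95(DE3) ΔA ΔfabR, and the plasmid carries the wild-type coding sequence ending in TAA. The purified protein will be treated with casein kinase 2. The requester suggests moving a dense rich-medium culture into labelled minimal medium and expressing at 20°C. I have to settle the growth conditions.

B95 lacks release factor 1, which matters when phosphoserine is encoded at an amber codon. Dense, cool cultures can then fill that position with ordinary amino acids while yield looks healthy. This gene has no amber codon to misread, however, and its phosphate comes from a kinase afterwards. I therefore have no reason to pay for complete labelled medium. I'll grow the biomass, transfer it to 15N minimal medium, induce at 20°C and purify as suggested, then check the kinase reaction by mass spectrometry.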